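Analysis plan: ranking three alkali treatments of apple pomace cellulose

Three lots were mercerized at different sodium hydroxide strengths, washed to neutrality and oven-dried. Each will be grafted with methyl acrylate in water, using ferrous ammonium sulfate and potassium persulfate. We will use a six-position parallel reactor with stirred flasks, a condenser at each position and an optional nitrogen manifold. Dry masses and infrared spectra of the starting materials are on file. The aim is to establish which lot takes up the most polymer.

Every portion used for ranking will first be stirred slowly in water for 24 hours at room temperature, at 0.5 g of dry fiber per 100 mL. Drying probably closes the pores that give access to grafting sites. Loaded dry, all three lots could gain almost nothing despite mercerization, and the ranking would say little about the alkali treatments.

The necessary soak is not established for this fiber. We will therefore begin with replicate soaked and unsoaked portions of each lot, extending the soak until grafting levels off. Reactions will proceed as follows:

1. Keep the fiber in its soak water, under air and a condenser, in a fume hood.
2. Warm to 40 °C, add equimolar iron salt and persulfate, and stir for 10–15 minutes. Start with a few millimolar, adjust by trial, and then fix the dose for all lots.
3. Slowly add distilled monomer to 0.24 mol/L and hold at 55–65 °C for two hours.
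4. Wash with water, Soxhlet-extract with acetone for 72 hours to remove homopolymer, and dry.
5. Confirm that a second extraction removes no more mass. Check that the ester band near 1735 cm⁻¹ has grown relative to the mercerized lot, since hemicellulose also absorbs there.

Percent grafting will be calculated as 100 × (extracted dry mass − starting dry mass) / starting dry mass. We will report each lot's mean and spread, keeping the liquid-to-fiber ratio constant throughout.

If fully swollen fiber grafts poorly, we will check temperature, persulfate and reaction time. We will not assume that cutting the iron helps, since it can lower the yield. Nitrogen will be tried last, because air is generally acceptable with this initiator under a condenser. That tolerance rests on limited evidence and will not be assumed for open vessels.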